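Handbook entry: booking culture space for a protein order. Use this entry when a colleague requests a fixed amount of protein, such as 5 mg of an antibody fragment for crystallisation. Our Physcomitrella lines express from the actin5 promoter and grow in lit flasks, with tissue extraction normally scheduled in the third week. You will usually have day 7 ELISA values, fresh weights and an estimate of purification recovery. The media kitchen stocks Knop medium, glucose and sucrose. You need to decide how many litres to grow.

Most people would first scale up the day 7 figures and add sugar in the hope of needing fewer flasks. That can leave the order badly short. Glucose or sucrose at 1% can remove most of the product by the third week, even when the first week looks normal, and glucose does not repay the loss in growth. Settle the medium before calculating the volume.

1. Prepare Knop medium with microelements and 1 g/L MES at pH 5.5, without sugar. This choice matters most, and light supplies the energy the moss needs.
2. Inoculate pilot flasks at about 100 mg dry weight per litre, with at least three per condition, so that you can estimate variation.
3. Compare untreated flasks with flasks given 10 µM 1-naphthaleneacetic acid. This auxin can increase product per gram severalfold. Sugar induces caulonema too, but lowers product, so filament type cannot guide the booking.
4. Try auxin addition on days 3, 5 and 7, because early addition can help but is not best in every culture mode.
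5. Follow biomass, nitrate and tissue product through the scheduled extraction day. Untreated flasks may keep gaining product after the first week. Any sugar trial needs a sugar-free control for just as long.
6. Multiply product per gram of fresh weight by harvested fresh weight per litre, and rank conditions on that figure, because auxin can reduce biomass.
7. Schedule harvest at the measured peak. Browning and nitrate exhaustion warn of a decline that extra nitrate is unlikely to prevent.
8. Calculate litres needed as milligrams requested ÷ (peak milligrams per litre × fractional recovery). Add a margin for the variation between flasks.

The sugar advice rests on one line, protein and promoter, with sugar at 1%. Run a fresh pilot before promising amounts based on less sugar, another promoter or protein collected from the medium.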